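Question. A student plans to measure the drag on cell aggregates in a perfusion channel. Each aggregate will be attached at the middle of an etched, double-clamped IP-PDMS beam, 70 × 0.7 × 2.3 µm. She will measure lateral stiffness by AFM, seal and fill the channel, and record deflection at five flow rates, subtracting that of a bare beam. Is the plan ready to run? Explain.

Model answer. The gauge is characterised before filling, so its environment changes between calibration and use. The stiffness of a slim member with fixed ends depends on its internal tension as well as its shape and material, and that tension need not survive such a change.

These beams soften roughly sixfold when submerged, probably because shrinkage tension partly relaxes. Drag would be overstated by that factor at every flow rate, so a tidy plot would give no warning.

She must first calibrate in liquid, pushing across the thin width at midspan with a tipless cantilever within threefold of 0.002 N/m, and checking linearity over the working deflections. Warming and two days in medium make little further difference. Formulas and simulations without prestress give only an eighth to a third of the wet stiffness, so she should convert deflection to drag using the wet measurement alone.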